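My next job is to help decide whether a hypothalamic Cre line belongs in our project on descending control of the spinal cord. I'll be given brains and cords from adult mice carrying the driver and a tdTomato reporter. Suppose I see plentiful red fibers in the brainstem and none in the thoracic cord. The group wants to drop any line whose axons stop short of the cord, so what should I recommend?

Most people would start by comparing the cord with the brainstem at the same exposure, then drop the line. But that treats one pathway as a detection standard for another. Cortical reporter labeling can be abundant in one tract and missing from a second that a virus reveals. I don't know whether these hypothalamic cells behave similarly, and our decision hangs entirely on an absence.

I'll put Cre-dependent GFP virus into one side of the hypothalamus in reporter animals, with an identical injection in a Cre-negative littermate. Across animals I'll vary the site, include generous, strongly expressing injections, and chart the spread. Starting with three to four weeks for expression, I'll examine serial cord sections, including the gray matter where axons would end and the white matter where they would travel.

The green somata must be red too, and the littermate must be unlabeled. Failing that, I'll repeat at a lower dose. An empty cord gets recorded as "not detected," with sites and volumes. If specifically labeled axons reach it, I'll recommend keeping the line.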